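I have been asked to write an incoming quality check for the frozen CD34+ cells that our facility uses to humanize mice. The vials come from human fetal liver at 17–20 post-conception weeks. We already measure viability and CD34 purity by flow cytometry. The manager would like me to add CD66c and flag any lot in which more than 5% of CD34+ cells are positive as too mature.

That limit sounds borrowed from postnatal marrow. In liver of this age, CD66c is widespread on CD34+ cells, as is CD33, so I could end up rejecting perfectly ordinary lots. Even a positive majority would not establish granulocyte commitment.

I will first stain several lots for CD66c alongside CD34, CD38, CD45RA, CD90 and CD49f, set the boundary on fetal cells stained with everything except CD66c, and see how much of the stem cell gate is positive. Only sorting and transplantation could tell me whether those cells engraft. For now, I will record CD66c without failing lots on it.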